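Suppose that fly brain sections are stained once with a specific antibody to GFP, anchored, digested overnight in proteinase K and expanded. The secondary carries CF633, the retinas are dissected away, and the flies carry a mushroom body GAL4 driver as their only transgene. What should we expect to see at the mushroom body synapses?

Glare from eye pigment is a common concern, but it leaves with the retinas.

A dark image after harsh processing can conceal recoverable signal, because tightly held material often persists. The exon junction complex, for example, keeps its grip on RNA through strong detergent washes. In digested honeybee sections, something evidently remains for antibodies to bind, since staining again brightens them.

Such recovery requires that the target was there to begin with. A GAL4 driver without a reporter makes no GFP, so there are neither GFP fragments nor specifically bound antibodies to retain. Expect background only, and read it as a true absence of antigen. Expand through six 15-minute water changes and image as planned, with no further staining.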